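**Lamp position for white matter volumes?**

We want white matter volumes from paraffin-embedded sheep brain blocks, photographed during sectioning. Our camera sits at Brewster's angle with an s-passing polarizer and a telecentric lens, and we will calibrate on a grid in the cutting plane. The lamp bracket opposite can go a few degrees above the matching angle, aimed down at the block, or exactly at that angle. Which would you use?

**Best answer**

Most people would worry that an oblique view distorts volumes, but your lens and an affine fit to the grid take care of that.

What matters more is that one position sends the surface glare straight into the camera. Glare describes how smooth something is, and when it dominates, it probably buries the light that distinguishes one constituent from another. For you, the glare comes from cut wax and the constituents are gray and white matter. Exact alignment will give you knife marks with little anatomy, and your segmentation may follow scratches.

Take the higher position and keep the polarizer, since a few degrees of offset restores tissue contrast. Don't assume that the bracket's first setting is right, though. Photograph one face containing both tissues at several offsets, and choose the clearest in which buried tissue is negligible. Going far enough to erase every stripe lets deeper structures into the image, where they would be counted in the wrong slice. Lock the lamp before choosing thresholds, and find white matter anatomically, as its brightness relative to gray can reverse with the adjustment.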